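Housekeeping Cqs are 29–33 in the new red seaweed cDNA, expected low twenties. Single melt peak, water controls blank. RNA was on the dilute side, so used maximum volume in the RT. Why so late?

My best bet is inhibition of the RT by sulphated polysaccharides, which co-purify with red seaweed RNA. Using the maximum volume also adds the maximum inhibitor.

Repeat the RT with neat, 1:5 and 1:25 RNA, including a no-RT control. Each fivefold dilution should cost about 2.3 cycles. If the gaps are smaller, or diluted RNA comes up earlier, it's inhibition. Use the best dilution, or clean up by precipitating overnight in 2 to 2.5 M LiCl.

If the spacing is normal, you probably have less intact RNA than you think. Absorbance overestimates dilute, dirty preps, so check by Qubit and gel, then concentrate or re-extract. If it's an agar producer such as Gracilaria and you used CTAB/LiCl, try guanidine lysis and a silica column, which usually loses less RNA.

If the RNA passes, run a previously good RNA alongside to test the RT reagents and primers. Diluting the cDNA alone won't rescue an inhibited RT.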